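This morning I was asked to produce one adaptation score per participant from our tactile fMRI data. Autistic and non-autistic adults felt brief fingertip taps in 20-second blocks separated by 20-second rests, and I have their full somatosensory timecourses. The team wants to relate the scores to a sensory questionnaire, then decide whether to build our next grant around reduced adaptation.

Each brief stimulus produces a positive BOLD response followed by an undershoot that subtracts from later responses. The first peak mostly escapes, but the plateau bears the accumulated cost. Someone with a weak undershoot will therefore seem to adapt little, whether I use a difference or a ratio, and our questionnaire correlation would inherit that error.

First, I'll convert each timecourse to percent change from the mean of the four seconds before onset, checking that the signal has recovered by then.

Next, I'll average 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset, confirming the windows on the pooled curve. Using 8–12 s as "early" could already let undershoot in. I'll compare groups on all three and on sustained minus transient.

The crucial step is to repeat the sustained comparison in subgroups matched on offset, supplemented by sustained ~ group + transient + offset. Unequal transients would suggest that responsiveness or gain contributes. Equal transients, with a shallower offset accompanying the higher plateau, would leave undershoot as a possible explanation. A gap that remains when confidence intervals show comparable transients and offsets would favor adaptation. Both mechanisms may operate, and adjustment can remove real effects that share a cause with the undershoot.

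The evidence for this approach is thin, so I'll also simulate our design without adaptation. I'll convolve an event of 1 for one second and −0.20 for three seconds with a single-gamma filter peaking at 5 s, then with our tap train. Varying only the negative amplitude to approximate each group's offset will show whether a plateau gap appears. That check is qualitative, since the parameters aren't unique.

Only then will I relate the questionnaire to sustained responses, with group, transient and offset as covariates. If offset accounts for the association, these data alone won't justify an adaptation grant. Nor would they prove inhibition, because undershoots can be vascular.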